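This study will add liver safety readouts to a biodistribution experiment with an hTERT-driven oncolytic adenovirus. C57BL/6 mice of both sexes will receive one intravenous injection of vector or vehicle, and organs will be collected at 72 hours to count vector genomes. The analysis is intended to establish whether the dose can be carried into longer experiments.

**Sampling.** All groups will be bled at about 12 hours and at necropsy. In C57BL/6 mice, hTERT-driven viruses cause a late enzyme rise that depends on viral gene expression in the liver. Terminal serum alone, however, could miss a short-lived early rise like the one Δ24 vectors produce in unexposed BALB/c females.

**Initial cohort.** Because laboratories' findings on late injury are mixed, a small cohort will establish the local pattern under predefined humane endpoints, with monitoring throughout.

**Comparisons.** ALT and AST will be compared with vehicle controls of the same sex and sampling time. The two times will be analysed separately, since averaging could dilute a rise confined to one. Doses will be reported in both particles and infectious units. If capsid killing of Kupffer cells contributes to early rises, as we think likely, particle counts will help in interpreting the first sample.

**Decision.** An isolated early elevation will be reported as transient. A late elevation will require histology and closer monitoring, or a dose reduction, before longer experiments begin.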